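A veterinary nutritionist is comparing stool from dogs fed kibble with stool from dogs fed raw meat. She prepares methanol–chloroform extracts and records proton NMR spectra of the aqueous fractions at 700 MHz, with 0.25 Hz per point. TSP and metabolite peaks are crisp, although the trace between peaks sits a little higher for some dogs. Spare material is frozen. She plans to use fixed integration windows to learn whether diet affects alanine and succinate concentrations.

**1. The trace between peaks sits at different heights in different dogs. Why does that matter?**

It suggests broad background, probably from macromolecules that survived extraction. Crisp peaks do not rule this out. A window collects the metabolite's area plus the mean background height multiplied by the window's width, so weak peaks suffer most. If background supplies a fifth of an integral, the concentration is 25% too high. Normalization cannot undo this addition, and a straight baseline cannot follow its shape. She should superimpose the spectra on one scale, enlarge 1–5 ppm, and test whether the levels between peaks differ by diet.

**2. How should she remove the extra area?**

Ideally, she ultrafilters fecal water from every dog. She washes 3 kDa filters ten times to clear glycerol, then centrifuges the samples for 30 minutes at 14,000 × g and 4 °C.

If that is impractical, she filters matched aliquots from each diet and corrects the phased, unfiltered spectra. A starting width of 175 Hz gives n = 175/0.25 = 700 points. For each spectrum y, she computes z(i) = y(i) − min[y(i−n), …, y(i+n)]. She checks that the first sixteenth of z contains no signals and subtracts its mean everywhere.

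That width may not suit dogs, so she tries others and applies the one closest to the filtered baselines to both groups. Too small a width cuts into peaks, while too large a width leaves background. She omits the water region, which correction widens, and integrates again.

**3. When can she believe a dietary difference?**

The baselines should now coincide, and the difference should hold at neighboring widths and in filtered aliquots. Comparing raw and corrected areas estimates the bias. Both groups need the same preparation, because subtraction cannot recover extraction losses. Since evidence for absolute accuracy is thin, she should verify alanine and succinate by standard addition.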